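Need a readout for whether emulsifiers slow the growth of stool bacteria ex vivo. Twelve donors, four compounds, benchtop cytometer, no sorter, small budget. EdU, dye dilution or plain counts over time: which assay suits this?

Use plain counts over time. They measure net growth directly and cost little. EdU is more expensive and misses taxa that don't incorporate it, while dye dilution is hard to interpret in a mixture that stains unevenly.

Dilute fresh, filtered stool slurry to about 10 million cells per mL in pre-reduced medium, and incubate anaerobically at 37°C in deep-well plates. Four compounds at three doses, say 0.01, 0.1 and 0.5%, plus vehicle, in triplicate, fit on one plate per donor. Sample at 0, 2, 4, 6, 8 and 24 hours, after piloting one donor to locate the exponential phase. Fix the aliquots, stain with SYBR Green I, trigger on green fluorescence, and count by measured volume or with beads.

Emulsifiers can form particles that look like cells, or break up clumps and inflate counts. Include cell-free blanks for each compound and a time-zero count at each dose, and dilute enough to stay below roughly 1,000 to 2,000 events per second.

Compare growth rate or area under the log-count curve with each donor's own vehicle control, treating the twelve donors as your replicates.

If cytometer time is tight, use OD600 to choose doses first, provided the compounds aren't cloudy. Freeze endpoint pellets too, because unchanged totals can hide one group replacing another, and 16S sequencing could check that later.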